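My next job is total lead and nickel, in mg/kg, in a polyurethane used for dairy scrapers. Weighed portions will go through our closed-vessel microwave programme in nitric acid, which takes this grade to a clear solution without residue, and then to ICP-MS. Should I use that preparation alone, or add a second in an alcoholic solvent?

One acidic liquid, an elastomer and dairy use: this sounds like the setting in which release tests go wrong. A soak takes only what its solvent can reach, and 50% ethanol sometimes reaches far more lead or nickel than 3% acetic acid. For release, I would run both and take the higher figure.

But that discrepancy needs a surviving solid in which metal can stay behind. My digestion leaves none, so alcohol would have nothing further to find. I'll use the nitric digestion alone, with the usual blanks and reference material, and report the values as total content.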